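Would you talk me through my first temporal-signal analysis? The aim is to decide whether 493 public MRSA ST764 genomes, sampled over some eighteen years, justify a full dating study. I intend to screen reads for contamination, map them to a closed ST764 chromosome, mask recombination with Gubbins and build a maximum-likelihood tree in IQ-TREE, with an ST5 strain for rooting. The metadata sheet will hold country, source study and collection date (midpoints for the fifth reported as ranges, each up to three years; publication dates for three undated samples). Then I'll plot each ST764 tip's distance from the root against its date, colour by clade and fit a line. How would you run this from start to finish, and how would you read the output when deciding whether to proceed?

Root-to-tip distance measures accumulated substitutions, so I first ask what else could make it rise with date. Without a clock signal I'd expect a flat cloud, unless a long-branched clade or an error-prone study happened to be sampled late. That would show as offset clusters with no slope inside them, which colouring should expose.

Could the midpoints hide a signal? They are wrong by at most eighteen months, in a fifth of samples spanning eighteen years, so they should flatten the slope by roughly a percent. Publication dates run late, but three among 493 carry little weight.

I'd therefore run it as planned: screen, map, drop poorly covered genomes, give Gubbins the whole-genome alignment, and run IQ-TREE with constant sites accounted for. Then I'd root on ST5, prune it, and regress in TempEst, colouring by clade and then study and inspecting outliers. I'd proceed if the slope is roughly three to ten substitutions per genome per year, the trend holds within well-sampled clades, and the x-intercept plausibly precedes the oldest sample. A modest R² is acceptable, with date randomisation as the next test. A flat or purely between-clade trend would send me back to check rooting and metadata first.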